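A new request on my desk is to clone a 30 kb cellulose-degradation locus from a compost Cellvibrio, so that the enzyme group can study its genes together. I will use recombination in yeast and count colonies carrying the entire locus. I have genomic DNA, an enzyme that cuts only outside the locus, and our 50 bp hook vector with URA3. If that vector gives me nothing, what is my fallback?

My candidate is 1 kb arms surrounding the complete promoter-URA3 cassette, cut between promoter and gene. Arms that long cannot fit inside, and abandoning counter-selection invites empty vector. With this arrangement, 5-FOA kills cells that reclose the plasmid and spares captures. It rescues closely related Streptomyces clusters where hooks give nothing, but that gain isn't established in other genera. So I can test equal amounts of both vectors on 5-FOA, sharing one spheroplast batch and digest. I'll count colonies PCR-positive for both ends and the middle, and let that count pick my vector.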